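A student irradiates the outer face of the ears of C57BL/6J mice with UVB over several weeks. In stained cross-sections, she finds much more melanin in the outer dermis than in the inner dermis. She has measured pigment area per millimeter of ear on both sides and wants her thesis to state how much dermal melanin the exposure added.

1. Can the inner face supply her baseline?

No. Its dermal melanin can fall below normal during treatment, which exaggerates the outer face's gain.

2. What should she calculate instead?

Using matched, sham-irradiated mice processed alongside hers, she should divide treated by sham means for each face and for their sum, with confidence intervals. This also checks the inner-face loss, for which evidence is still limited.

3. What if outer rises, inner falls, and the sum stays steady?

She should report altered distribution. Claiming a net gain requires a higher sum.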